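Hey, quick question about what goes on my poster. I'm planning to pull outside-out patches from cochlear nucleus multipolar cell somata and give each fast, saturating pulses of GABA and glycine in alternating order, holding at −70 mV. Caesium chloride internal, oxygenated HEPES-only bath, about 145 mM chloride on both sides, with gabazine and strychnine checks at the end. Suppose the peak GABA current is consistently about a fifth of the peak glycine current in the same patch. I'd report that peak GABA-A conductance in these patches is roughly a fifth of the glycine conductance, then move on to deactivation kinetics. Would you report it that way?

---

Does a fivefold current ratio mean a fivefold conductance ratio here? It does if the driving forces match. With about 145 mM chloride on each side, both currents should reverse near zero, so each sees about 70 mV. The two channels differ in bicarbonate permeability, but an oxygenated HEPES bath leaves far too little bicarbonate to compete with that much chloride.

Could voltage error compress the larger response? Suppose glycine gives 500 pA through a 10 megohm pipette. I get a 5 mV error, against 1 mV for GABA. That shifts the ratio by about six percent, which fits comfortably within "roughly a fifth."

Could I be missing the GABA peak? Fast exchange on a patch usually takes under a millisecond. The quickest desensitization generally takes several milliseconds or more. Activation by saturating agonist should therefore win. What about rundown or interference between responses? GABA-A currents can fade after excision, but alternating pulses samples both receptors at nearly the same times. A large progressive loss or carryover should show up as a drifting or order-dependent ratio, and yours is consistent. The antagonist checks then confirm which receptor carries each current.

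Does the caesium matter? It is on the inside, away from the agonist sites, and these channels pass very little cation current. I see no plausible fivefold bias there.

Am I claiming more than was measured? Peak conductance combines channel number, unitary conductance and open probability. Your sentence does not try to separate them. It also stays with these patches, so it does not depend on somatic receptors resembling synaptic ones.

Yes, I would report it that way with good confidence, and move on to deactivation kinetics.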